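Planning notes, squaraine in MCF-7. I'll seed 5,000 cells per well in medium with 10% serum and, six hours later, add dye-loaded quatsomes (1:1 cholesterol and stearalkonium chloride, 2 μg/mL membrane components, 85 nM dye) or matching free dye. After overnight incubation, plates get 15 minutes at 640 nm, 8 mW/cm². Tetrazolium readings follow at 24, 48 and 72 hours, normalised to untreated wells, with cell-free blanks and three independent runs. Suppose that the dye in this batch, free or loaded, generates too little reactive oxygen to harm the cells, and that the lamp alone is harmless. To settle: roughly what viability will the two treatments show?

With photochemical damage and the lamp both set aside, any loss of viability must come from the materials themselves. Free squaraine at 85 nM is unlikely to have appreciable dark toxicity, which leaves the carrier as the main candidate.

Stearalkonium is a cationic surfactant that can damage membranes and mitochondria, and any killing it caused could be mistaken for a photodynamic effect. It makes up about half the membrane mass, so the dose is roughly 1 μg/mL, or 2.5 μM. As a rough guide, free surfactants of this family become clearly toxic at several micromolar to tens of micromolar, so the margin is not enormous, especially for sparse, recently seeded cells. Here, however, the long-chain surfactant is held in a stable bilayer with equimolar cholesterol. The 10% serum also supplies roughly 30 to 40 μM albumin, which binds escaped surfactant and, with other proteins, masks the vesicles' charge. Substantial killing would probably need a severalfold higher dose, although slight growth inhibition is possible.

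The dye could also interfere with the reading, since squaraines absorb near the wavelengths used for some formazans. Even with an extinction coefficient of 300,000 per molar per centimetre, 85 nM over a 3 mm path gives an absorbance below 0.01 at its peak. That is negligible beside the cell signal, and the blanks correct for dye in the medium.

Both treatments should therefore read close to untreated wells at 24, 48 and 72 hours. Rough expectations are 95 to 100% viability for free dye and 85 to 100% for loaded quatsomes, with any small deficit attributable to the carrier and equally present in the dark.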